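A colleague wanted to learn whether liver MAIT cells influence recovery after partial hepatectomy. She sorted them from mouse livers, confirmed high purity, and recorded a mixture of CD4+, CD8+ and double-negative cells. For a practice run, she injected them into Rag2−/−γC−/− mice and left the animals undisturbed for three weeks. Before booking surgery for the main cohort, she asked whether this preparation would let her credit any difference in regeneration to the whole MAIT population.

The preparation needs a cleanup after injection. In an empty host, a trace of conventional T cells can become roughly a tenth of the T cells, enough to confuse a regeneration result.

She might dismiss CD4 and CD8 depletion because she wants to retain MAIT cells bearing those markers. Yet carrying a target need not mean lasting loss when the population expands afterwards. With lung-derived grafts, brief early treatment clears conventional cells, while eventual MAIT frequency and the three-way subset split stay close to normal.

I recommend transferring 10^5 cells intravenously, giving 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and again on day 5 or 6, and then stopping. Surgery should wait until at least day 14.

Support is thin and confined to lung cells, so she must first validate this for liver. She should compare treated and untreated recipients for tetramer-negative T cells, absolute MAIT numbers and subset proportions, using her input as a reference and excluding antibody masking if staining vanishes. Regeneration also needs its own control group given antibodies without cells.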